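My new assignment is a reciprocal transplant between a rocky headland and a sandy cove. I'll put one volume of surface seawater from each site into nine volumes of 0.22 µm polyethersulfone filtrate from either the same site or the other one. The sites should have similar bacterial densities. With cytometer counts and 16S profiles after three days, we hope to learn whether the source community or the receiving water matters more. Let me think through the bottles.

The receiving water will bring its own community. Something like a tenth of coastal heterotrophic prokaryotes get through these filters, skewed towards small cells such as Pelagibacterales.

Per unit volume, the transplant supplies 0.1 × donor abundance, and the filtrate supplies 0.9 × f × recipient abundance, where f is the fraction passing. With the fallback value of 0.12, about half my starting cells would be residents. I could easily mistake their presence for selection by the receiving water.

I'll measure f for each batch, because membrane materials differ. That means staining whole water, fresh filtrate and a cell-free blank, counting them at matching settings sensitive to small cells, and dividing filtrate by whole water after subtracting the blank from each.

This design needs cleaner water, so I'll try 0.1 µm filtration first and recount, since it may still let cells through. Both filtrates will also get uninoculated bottles, however clean they look, to reveal resident growth.

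I'll count and sequence every mixture at time zero, calculate growth as ln(Nₜ/N₀)/t, and judge community change against those measured starts.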